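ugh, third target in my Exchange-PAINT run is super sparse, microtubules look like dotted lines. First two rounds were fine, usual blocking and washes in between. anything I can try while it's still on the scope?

My best bet is too few binding events, so flush in fresh imager 3 at three to five times the concentration, in full-salt imaging buffer. Exchange twice to clear leftover wash, and check that it matches the docking strand.

- If blinking picks up, record longer, keeping spots from overlapping.
- If you used blocking oligos between rounds, check that none is complementary to docking strand or imager 3, and wash thoroughly in low salt.
- If spots are dim, reset the focus and TIRF angle, and refresh any scavenger.
- If the same gaps persist with more frames, try an unilluminated field. Improvement there suggests photodamaged docking strands, so lower the power.

Gaps everywhere suggest poor labeling or fixation. Restaining on the stage may rescue labeling, but broken microtubules need a new sample, ideally fixed with some glutaraldehyde.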